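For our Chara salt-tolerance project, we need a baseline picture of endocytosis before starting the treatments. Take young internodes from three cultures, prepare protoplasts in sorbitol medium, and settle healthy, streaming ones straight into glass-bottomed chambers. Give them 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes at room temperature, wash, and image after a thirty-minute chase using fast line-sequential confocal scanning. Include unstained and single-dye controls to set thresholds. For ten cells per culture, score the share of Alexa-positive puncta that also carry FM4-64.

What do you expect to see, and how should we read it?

I am giving a fluid marker and a membrane marker together, so any vesicle that takes in Alexa hydrazide should be made from membrane carrying FM4-64. After thirty minutes, both should have reached endosomes. Membrane and contents can part company as lipid recycles and fluid moves onward, but I doubt that sorting would strip most Alexa-containing compartments of FM4-64 so soon. Small vesicles hold very little fluid, so I also expect FM-only puncta, which do not affect a score based on Alexa-positive ones.

Could the wall retain Alexa and keep feeding it into the cell during the chase? That would concern me in intact internodes, but protoplasts lack that reservoir. Streaming could displace a punctum between channels, though fast line-sequential scanning makes the lag negligible. Bleed-through and chloroplast fluorescence could create false overlap, especially in the FM channel, and the unstained and single-dye controls address both. A leaky cell should show diffuse cytoplasmic Alexa, and selecting healthy, streaming protoplasts makes that less likely.

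Wall removal and sorbitol do alter turgor and may change uptake rates. That makes this a baseline for protoplasts in this medium, which is still a fair reference for treatments prepared the same way. The score also describes how far the two labels share compartments, so it cannot tell me how fast endocytosis runs.

I would go ahead as written, expecting a clear majority of Alexa-positive puncta to carry FM4-64, though I would not bet on an exact percentage. I would read double-labeled puncta as endocytic compartments reached by the pulse, and a minority of Alexa-only puncta as most likely reflecting sorting or FM4-64 below threshold, without inferring a separate uptake route. Summarizing the ten cells within each culture gives three independent baseline values against which to judge the salt treatments.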